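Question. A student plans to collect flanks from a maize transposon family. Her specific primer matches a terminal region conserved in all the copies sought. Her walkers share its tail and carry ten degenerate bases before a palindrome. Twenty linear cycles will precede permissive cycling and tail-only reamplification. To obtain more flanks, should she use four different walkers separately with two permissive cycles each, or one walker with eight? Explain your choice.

Model answer. Divergence among copies would ordinarily be a concern, but the primer site is conserved in all those sought. The important feature is that two classes of product depend differently on one low-probability event. An outcome needing it once rises roughly in proportion to its probability, whereas one needing it twice rises with the square. Keeping the event rare thus favors the first, and making it commoner erodes that preference.

With T target ends, L linear cycles and walker priming probability p, junctions scale as T × L × p. Background from N pairs of walker sites scales as N × p². Considering N alone would wrongly condemn both options. Considering only the total of eight permissive cycles would wrongly make them equivalent, because eight in one tube allow doubly primed fragments to form and accumulate. Some apparent extra flanks could then be unrelated DNA. This model is a likely explanation, and p has not been measured.

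She should use four walkers with two permissive cycles each. Under those conditions she can expect discrete bands to be true junctions despite the repetitive genome and single reamplification primer, while different palindromes sample different flanks. The practical range is one to three permissive cycles at 55–65°C, with five as the limit. She should reamplify single-primer controls alongside each pair and clone bands when only the pair yields them. If a walker alone yields bands or a heavy smear, her first adjustment should be to remove a permissive cycle.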